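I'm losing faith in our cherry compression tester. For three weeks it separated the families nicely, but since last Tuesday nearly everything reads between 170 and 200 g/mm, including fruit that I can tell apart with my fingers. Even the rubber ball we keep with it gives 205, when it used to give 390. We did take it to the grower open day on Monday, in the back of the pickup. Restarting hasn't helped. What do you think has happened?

My best bet is that the ride loosened or bent something between the load cell and the fruit. The ball shows that the fault is in the tester. If a mount or plate gives under load, the machine counts that movement as fruit compression, so everything reads soft and the firmest fruit loses most, which would bunch your families together. A damaged load cell comes next, followed by a calibration or setting changed at the open day.

I'd check in this order, before recalibrating, which could hide the fault:

1. With the power off, gently wiggle the probe, load cell mount, column and fruit plate. Tighten anything loose, make sure the plate is fully seated, and look for cracks or leftover packing. Then watch a ball test from the side for flexing or a slipping drive.
2. Check force with known weights, say 100, 200 and 500 g if within capacity, or press the probe onto a kitchen scale. A constant percentage error suggests calibration. Readings that plateau, drift or fail to return to zero suggest the cell or its cable, so reseat the connector and replace the cell if that doesn't help.
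3. If force is right, command a 5 mm move and measure it with callipers. Short travel points to a loose coupling or belt, or a wrong distance calibration.
4. Compare the force thresholds, speed and units with a file from before Monday, and restore any that changed.

Once it's fixed, recalibrate and confirm that ten ball readings sit near 390 and that soft and firm cherries separate again. If they don't, send the manufacturer your results and ask about a loan unit. Meanwhile, a handheld fruit durometer or blind 1 to 5 finger scores, with your checks included, will keep selection going.

Set aside everything measured since the trip, because rescaling won't reliably recover it, and repick those families while there's fruit. From now on, run the ball at the start and end of each session.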